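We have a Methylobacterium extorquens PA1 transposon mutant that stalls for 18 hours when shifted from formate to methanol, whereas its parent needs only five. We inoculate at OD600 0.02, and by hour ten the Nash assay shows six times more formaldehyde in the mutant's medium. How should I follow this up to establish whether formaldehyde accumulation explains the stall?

Assay the cells themselves, since your mutant could release that much with an ordinary internal pool. Raise the inoculum tenfold to get usable pellets. Harvest 5 mL of each strain every two to three hours, plating for viability too. Remove all medium, bead-beat in a small, known buffer volume and quantify with Purpald. Multiply the result by buffer volume over total cell volume. Levels above the parent's in dying cells point to poisoning. Parental levels in surviving cells suggest carbon loss instead, particularly if external formate is also high.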